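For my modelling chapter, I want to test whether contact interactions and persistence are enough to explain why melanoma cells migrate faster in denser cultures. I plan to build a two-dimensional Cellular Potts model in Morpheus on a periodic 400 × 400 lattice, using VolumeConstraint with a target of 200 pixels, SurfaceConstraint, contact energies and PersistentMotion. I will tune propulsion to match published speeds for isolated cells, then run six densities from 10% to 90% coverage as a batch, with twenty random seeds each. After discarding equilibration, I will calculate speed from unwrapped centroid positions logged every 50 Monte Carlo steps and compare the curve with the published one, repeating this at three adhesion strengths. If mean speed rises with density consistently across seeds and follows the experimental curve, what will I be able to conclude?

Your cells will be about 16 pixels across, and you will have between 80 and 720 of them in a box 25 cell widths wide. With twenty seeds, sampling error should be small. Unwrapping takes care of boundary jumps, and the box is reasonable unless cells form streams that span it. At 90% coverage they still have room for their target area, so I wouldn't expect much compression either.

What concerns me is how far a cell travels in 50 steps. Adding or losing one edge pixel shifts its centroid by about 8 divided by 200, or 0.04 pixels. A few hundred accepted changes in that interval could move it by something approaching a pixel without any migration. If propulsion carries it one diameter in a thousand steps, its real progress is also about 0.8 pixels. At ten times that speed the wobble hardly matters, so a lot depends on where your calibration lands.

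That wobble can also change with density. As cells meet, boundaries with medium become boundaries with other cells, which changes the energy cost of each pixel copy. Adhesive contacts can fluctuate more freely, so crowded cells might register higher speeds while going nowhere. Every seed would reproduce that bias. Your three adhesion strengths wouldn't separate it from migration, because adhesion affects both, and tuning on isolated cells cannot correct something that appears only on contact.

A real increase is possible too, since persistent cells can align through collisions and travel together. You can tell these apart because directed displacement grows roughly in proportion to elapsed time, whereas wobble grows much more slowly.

Longer intervals from the same tracks will therefore settle the wobble. But even if a centroid travels a long way at 90% coverage, how did the cell get past its neighbours? A Potts cell is only a set of pixels sharing a label. Your constraints penalise changes in area and perimeter, and neither requires those pixels to stay connected. A propelled cell pressing against another could break into pieces and slip through where an intact cell would be blocked. That would inflate speed specifically in crowds, recur in every seed and survive longer intervals, while centroid logs would conceal it.

A matching curve would therefore not yet show that contact and persistence are sufficient. Count connected pieces per cell at each density, allowing for the periodic boundaries, and repeat the whole series with ConnectivityConstraint, confirming that isolated cells still move at the calibrated speed. If the rise vanishes or reverses along with fragmentation, treat it as an artefact. If intact cells still follow the curve, you can claim sufficiency within the model.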